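A biochemist would reasonably assume that two proteins with matching heat tolerance in buffer are equally stable. Add a polymer that mimics the crowded cell, however, and one may fail sooner, probably through self-association. Microbiologists meet this too: a compound inactive against Cryptococcus in air may inhibit it in tissue-level carbon dioxide. Both simplified tests remove a condition that exposes vulnerability.

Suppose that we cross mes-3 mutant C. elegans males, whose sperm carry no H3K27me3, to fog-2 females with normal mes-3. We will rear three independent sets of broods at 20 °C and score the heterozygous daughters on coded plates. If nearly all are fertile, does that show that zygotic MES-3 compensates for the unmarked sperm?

We have imposed one insult in an otherwise sound setting, and weaknesses tested singly often stay hidden. These mothers may be our buffer or our air, although the resemblance implies no shared mechanism. We could underrate the mark and attribute to the offspring what depended on their mother.

The sterility reportedly takes two maternal features together, mes-3/+ and homozygous fem-2(ts), though the reason is unknown and comparisons are lacking. With those mothers, expect about three-quarters of heterozygotes to be sterile despite their functional copy. So run that cross alongside ours, raising the mothers at 24 °C, then mating and rearing at 15 °C, with marked-sperm controls. Once it works, change maternal genotype and offspring temperature one at a time before saying anything about compensation.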